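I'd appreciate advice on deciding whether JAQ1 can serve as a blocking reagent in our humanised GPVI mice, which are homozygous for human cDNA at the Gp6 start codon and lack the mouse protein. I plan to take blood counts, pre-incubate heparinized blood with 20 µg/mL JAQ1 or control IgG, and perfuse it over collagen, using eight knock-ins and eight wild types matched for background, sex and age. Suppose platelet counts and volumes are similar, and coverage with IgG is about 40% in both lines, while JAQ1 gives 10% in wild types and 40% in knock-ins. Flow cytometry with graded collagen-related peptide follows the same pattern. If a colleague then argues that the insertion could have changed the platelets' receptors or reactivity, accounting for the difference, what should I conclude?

Platelet deposition on collagen under flow depends on platelet number, capture through GPIb, activation through GPVI and firm adhesion through integrins. Collagen-related peptide tests GPVI more selectively, and grading its dose reveals shifts in sensitivity. Because each line has its own IgG control, you are measuring JAQ1's effect against that line's own baseline.

For your colleague's explanation to hold, JAQ1 would have to block human GPVI while the knock-in platelets compensated completely, through greater reactivity, spare receptors or another collagen receptor. Your results argue against a change that large. Counts and volumes are similar, and control coverage is 40% in both lines. Extra reactivity or receptor reserve should show up at submaximal peptide doses, yet the control responses match there too. Compensation through integrin α2β1 could not preserve the response to a GPVI-selective peptide. Small differences in receptor expression are possible, but they would not plausibly erase a fourfold inhibition while leaving both baselines unchanged.

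You should conclude that JAQ1 at 20 µg/mL inhibits mouse GPVI, reducing coverage by 75%, but does not functionally block the human receptor in your knock-ins. The wild-type result confirms that the antibody is active, and a species difference is unsurprising for an antibody raised against mouse GPVI. JAQ1 is unsuitable as your blocking reagent in these mice, so use a blocker of human GPVI, such as glenzocimab.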